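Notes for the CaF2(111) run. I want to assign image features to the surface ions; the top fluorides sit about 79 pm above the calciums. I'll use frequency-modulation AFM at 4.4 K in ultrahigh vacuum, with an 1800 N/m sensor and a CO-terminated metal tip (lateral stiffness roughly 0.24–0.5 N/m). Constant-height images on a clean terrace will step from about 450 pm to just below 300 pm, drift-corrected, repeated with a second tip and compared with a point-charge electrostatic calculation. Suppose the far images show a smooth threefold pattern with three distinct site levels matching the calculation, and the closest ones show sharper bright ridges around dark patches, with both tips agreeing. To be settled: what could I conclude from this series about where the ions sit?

I'm comparing a flexible molecule with a calculation that assumes rigid charges, so I need to ask where that comparison holds. The 1800 N/m sensor is stiff, but the CO is what bends. At 0.24–0.5 N/m, a lateral force of roughly 1 pN far out moves it only 2–4 pm, negligible against the roughly 220 pm lateral spacing between site types. Close in, a plausible few tens of piconewtons would move it around 100 pm, a large part of that spacing.

Pauli repulsion also sets in unevenly, since the top fluorides protrude by 79 pm. The CO will slide away from them, creating sharp ridges where its deflection switches direction, and it can make the protruding sites look dark. Agreement between two tips doesn't cancel this, because both carry the same flexible molecule. The far images' agreement with the calculation doesn't validate the near ones either.

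I should also consider the sign of the tip charge, since reversing it would swap my assignments. However, the lattice's field decays over only about 53 pm, so the negative charge at the oxygen apex should dominate over the tip's overall dipole. The match to three unequally spaced site levels provides a further check, so I consider a reversal unlikely.

I can therefore assign lateral positions from the far images. The darkest, most attractive sites are calcium, the brightest are top fluorides, and the intermediate sites lie over the lower fluorides. I can't read the close ridges as ions, bonds or the true maxima of surface repulsion, nor assume the dark patches are calcium or holes. They most likely reflect CO bending. I'd carry the far-image lattice into the close frames using the drift-corrected registration and check their contrast with a flexible-tip simulation including Pauli repulsion. The 79 pm height remains an input to the model.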